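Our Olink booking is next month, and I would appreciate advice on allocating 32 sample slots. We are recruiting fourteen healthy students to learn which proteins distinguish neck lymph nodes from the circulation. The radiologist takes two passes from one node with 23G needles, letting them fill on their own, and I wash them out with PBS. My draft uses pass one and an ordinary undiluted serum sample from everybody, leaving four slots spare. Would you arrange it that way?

I would give fourteen slots to the first flush of pass two. It can look bloodier, but it tends to yield a fuller profile that is more alike across donors. Your wash dilutes the needle's tiny contents about a hundred times, so the weaker recovery of pass one can hide many proteins.

Use a new needle for each pass and flush it four times, each time with 1 mL of ice-cold PBS into a new tube. Spin for five minutes at 400 g and freeze the supernatants unpooled at −80°C, keeping the red ones too.

Give another fourteen slots to finger-prick blood, collected in an identical needle, flushed with 1 mL of PBS, and processed likewise. Undiluted serum would greatly overstate what carryover could contribute. With one detection rule, count each student's proteins found only in the aspirate. These suggest enrichment, though they need not be made in the node.

Put four first flushes from pass one in the spare slots. The case for pass two is preliminary, so compare those counts, overall abundance, and donor-to-donor correlation yourself.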